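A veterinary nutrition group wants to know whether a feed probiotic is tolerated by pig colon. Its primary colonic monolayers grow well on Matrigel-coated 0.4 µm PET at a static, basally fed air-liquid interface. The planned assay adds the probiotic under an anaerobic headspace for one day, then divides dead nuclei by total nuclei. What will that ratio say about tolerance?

Only attached cells contribute nuclei. With covered fraction C, dead fraction D, and roughly constant cell density, the surviving fraction is C × (1 − D). Thus D can look normal despite extensive loss, and C must be imaged across the membrane.

Survival, in turn, reflects both probiotic and support. Human colonic sheets on standard inserts can collapse under anaerobic exposure to harmless bacteria, so loss need not imply intolerance. Enlarging the pores alone prevents confluence. Cells also need a continuous film, which may soften the surface and distribute nutrients, though that explanation is unproven.

This leads to collagen anchored on 8 µm PET. Give the membrane 5 minutes of plasma, an hour of 5% aminopropyltriethoxysilane, a wash, and 30 minutes of 1% glutaraldehyde. After air-drying, gel 200 µL of neutralized 1 mg/mL collagen I over a 12 mm circle at 37 °C. Dry for at least 5 hours at 40 °C, rinse, mount, disinfect, and add 1% Matrigel.

Transfer to pigs is an assumption, so first run both supports anaerobically, with and without bacteria.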